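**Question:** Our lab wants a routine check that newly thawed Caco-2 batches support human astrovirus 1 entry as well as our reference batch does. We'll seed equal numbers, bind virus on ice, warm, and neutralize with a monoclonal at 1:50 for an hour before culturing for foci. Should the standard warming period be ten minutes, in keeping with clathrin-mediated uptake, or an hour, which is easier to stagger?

**Best answer:** Ten minutes describes a cellular event, whereas your test scores survival after adding a reagent. Those can run on quite different timescales, since the readout depends on what the reagent can still prevent. If the monoclonal can still block most infections at ten minutes, good and poor batches will both sit near zero. Your check would pass or fail them largely on counting noise.

With astrovirus 1 in these cells, monoclonal half-escape takes about an hour. That is even later than half-maximal genome release, at about 43 minutes, perhaps because antibody hinders particles already entering. You couldn't deduce this from endocytosis rates, and some viruses do escape within minutes.

Start from the hour, then confirm it on your reference batch. Sample at 0, 30, 60, 120, 180 and 240 minutes, expecting essentially no foci at zero, and add earlier points if the 30-minute sample already exceeds half the no-antibody count. Write the interpolated half-time into the procedure alongside the antibody, dilution, exposure and temperature. Recalibrate if any changes, since polyclonal serum can require about two hours.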